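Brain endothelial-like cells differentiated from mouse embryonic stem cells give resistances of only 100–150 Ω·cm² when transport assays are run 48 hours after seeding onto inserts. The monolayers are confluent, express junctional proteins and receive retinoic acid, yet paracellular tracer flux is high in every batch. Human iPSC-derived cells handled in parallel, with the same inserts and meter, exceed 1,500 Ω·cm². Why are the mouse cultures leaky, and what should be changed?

Most likely you are assaying too early. The 48-hour schedule suits human iPSC-derived cells, but mouse ES-derived cells, at least those made through mesoderm, need about a week on inserts to tighten, even when they already look confluent. The human cells clear your inserts and meter, but they are a misleading benchmark, because the widely used retinoic acid protocols yield cells with substantial epithelial character. A few hundred Ω·cm² would be a good result.

The first thing I'd change is the assay day. Feed daily, maintaining 10 µM retinoic acid, and assay on the resistance plateau, usually days 5 to 10. Plan for day 7 or 8, but take daily readings, since timing may differ in your line. Coat with collagen IV and fibronectin, as laminin-511 can give a looser barrier.

If the plateau stays low, barrier specification may be incomplete. Wnt/β-catenin signalling drives it in vivo, and retinoic acid does not replace it. Try about 3 µM CHIR99021 or Wnt3a from the endothelial progenitor stage onward, and withdraw VEGF after seeding, since it promotes leak. Rising Glut1 and falling Plvap would show that the cells are responding.

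You can also reduce serum to about 1% and add 550 nM hydrocortisone once the cells are confluent. For the last day, try 250 µM CPT-cAMP with 17.5 µM Ro 20-1724. Astrocytes, their conditioned medium or pericytes in the lower chamber are the next addition if the gain is small.

The third possibility is that contaminating cells interrupt the monolayer, since a few small gaps can dominate flux. Stain a whole membrane, including its edge, for VE-cadherin and claudin-5. If you find negative patches, sort for CD31 and reseed densely, at about 1 × 10⁶ cells/cm².

If waiting is not enough, split one differentiation into untreated, CHIR99021, hydrocortisone plus cAMP, and combined groups, then compare fluorescein and 70 kDa dextran flux at the plateau against coated blanks. Substantial dextran passage points to gaps, whereas mainly fluorescein leak suggests immature junctions. If the barrier stays loose, use these cells for uptake or large-molecule studies, with primary mouse brain endothelium as the comparator, and keep the human model for passive small-molecule permeability.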